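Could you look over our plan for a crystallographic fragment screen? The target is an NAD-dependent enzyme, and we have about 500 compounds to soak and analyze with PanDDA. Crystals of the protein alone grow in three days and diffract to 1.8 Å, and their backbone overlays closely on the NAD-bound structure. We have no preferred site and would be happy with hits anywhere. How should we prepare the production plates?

Most people would start with the empty enzyme, to keep every pocket open. I would co-crystallize with NAD. Without it, the cofactor-binding loops may vary between crystals, and PanDDA reports those departures from the average as events that can swamp real ligands. Neither sharp diffraction nor a close overlay excludes this. You give up little, since binders in the NAD pocket tend to be unselective.

Compare your structures around that pocket for missing residues, weak density and high B-factors. If NAD orders the region, or you cannot tell, add about 5 mM before setting drops, without substrate or inhibitor. Aim for L/(L + Kd) above 0.95, where L is free NAD in the drop.

Check that the NAD density survives a mock soak, and supplement the soak if it fades. Then analyze about 40 solvent-only crystals with a few fragment soaks, watching for events that recur on the same loops. The evidence behind this advice is narrow, so let that pilot confirm a quiet background before you commit the library.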